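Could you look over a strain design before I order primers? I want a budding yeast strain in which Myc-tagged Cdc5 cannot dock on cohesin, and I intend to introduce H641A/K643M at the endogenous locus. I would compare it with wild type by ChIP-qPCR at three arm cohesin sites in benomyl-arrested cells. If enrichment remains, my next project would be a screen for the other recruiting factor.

Change the allele before ordering. Yours disrupts only the phosphate pincer and will leave something like 50–70% of the enrichment. Since nearly all recruitment there comes from polo-box docking on Scc1, that remainder would not justify a screen.

1. Build W517F/V518A/L530A, which strips almost all Cdc5 from cohesin. It cannot support growth, so add it as a Myc-tagged copy under the native promoter. Putting endogenous CDC5 under galactose control is one workable arrangement.
2. Give cells 2 µM α-factor for 3 hours, followed by 30 minutes in YPD with α-factor. Release them into YPD containing 80 µg/ml benomyl for 2–3 hours.
3. Assay your three sites alongside wild-type and untagged controls, and blot for equal soluble Cdc5.
4. Test normal Cdc5 in Scc1-S183A/S194A/S195A/S219A/S220A cells, checking that this Scc1 still loads onto chromosomes. My bet is that the triple mutant works by losing additional cleft contacts, but a folding defect could hide behind a normal blot. The Scc1 allele displaces Cdc5 without altering the kinase.

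Order primers for those two mutants, and shelve the screen.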